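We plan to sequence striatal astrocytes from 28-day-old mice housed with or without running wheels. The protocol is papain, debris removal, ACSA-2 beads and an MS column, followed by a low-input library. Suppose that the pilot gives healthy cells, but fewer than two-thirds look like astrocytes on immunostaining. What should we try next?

Best answer: Your whole sort hangs on a single marker. Markers often turn out to be shared once they leave the tissue or age where they were vetted, and then selecting harder collects the same mixture. The genetic driver Atoh1-CreERT2 picks out touch-sensing Merkel cells in mouse skin, but in the mouth it can label mostly other cells.

If your unwanted cells hold beads, another column is unlikely to shed them, and their transcripts will pass for an astrocyte response to running.

At this age the known passengers are O4-positive oligodendroglia, which probably share the ACSA-2 antigen. They can make up a third of the eluate, leaving about 60% astrocytes. Give the suspension anti-O4 beads for 15 minutes in the cold, wash, and collect what runs through a column. Finish that before adding ACSA-2 beads, or you'll trap your astrocytes too. Budget on roughly 85% astrocytes and 6% O4-positive cells, though the evidence is slim, and check O4 staining in both housing groups.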